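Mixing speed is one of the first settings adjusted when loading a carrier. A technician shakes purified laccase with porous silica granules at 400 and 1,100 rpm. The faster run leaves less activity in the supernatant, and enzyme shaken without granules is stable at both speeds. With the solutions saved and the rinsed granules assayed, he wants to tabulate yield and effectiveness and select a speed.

Faster shaking may bind more laccase, inactivate more of the unbound laccase, or both. Because such inactivation can require the carrier's presence, the stable controls do not separate these possibilities. Mistaking it for binding can make yield look about twice as high, and effectiveness half as high, as they really are, though no general factor is established.

Protein measurements make the distinction, provided the enzyme is nearly pure and has not precipitated. At each speed, measure the protein offered, P₀, and the protein recovered in supernatant and rinses, P₁, against a blank of buffer shaken with granules. Tabulate yield as 1 − P₁/P₀. Tabulate effectiveness as granule activity divided by (P₀ − P₁)a₀, where a₀ is the starting activity per milligram in the same assay.

Next, calculate activity per milligram in each recovered liquid. A value clearly below a₀ shows damage in solution at that speed.

Finally, compare activity per gram of granules. Slower mixing may spare dissolved enzyme while faster mixing still makes the more active catalyst, so weigh both.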